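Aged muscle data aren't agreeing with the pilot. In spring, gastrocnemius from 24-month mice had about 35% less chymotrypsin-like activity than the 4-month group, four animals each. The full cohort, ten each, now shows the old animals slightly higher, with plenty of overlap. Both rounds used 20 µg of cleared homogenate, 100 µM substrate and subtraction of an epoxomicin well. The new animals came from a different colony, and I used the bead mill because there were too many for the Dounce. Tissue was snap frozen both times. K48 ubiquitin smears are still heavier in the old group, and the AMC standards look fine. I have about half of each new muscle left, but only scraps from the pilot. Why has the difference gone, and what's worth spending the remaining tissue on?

My best bet is that the pilot overestimated the difference, which happens easily with four animals per group. The bead mill is the main testable alternative, since heat and foaming can disrupt 26S proteasomes, and harder grinding may extract more from fibrous old muscle. A colony difference is possible, but this tissue can't establish it. Heavier K48 smears don't settle things, because conjugates can accumulate with normal peptidase activity.

Spend a little tissue comparing the methods. Powder four young and four old muscles under liquid nitrogen, then process 20 mg of each by Dounce and 20 mg by mill. Use the same detergent-free buffer with 2 mM ATP and 5 mM MgCl2, and assay them fresh on one plate, recording protein yield. Run the same lysates on a native gel with an LLVY overlay and a 20S blot to see whether 26S survives.

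If the deficit returns only with the Dounce, and the milled samples have lost 26S, Dounce the remaining twelve. If the methods agree, trust the larger cohort and report no detectable decline, with the pilot described separately. The rest is then best spent comparing 26S and free 20S across all twenty animals, since total activity can hide a shift between them. Keep the pilot scraps for a subunit blot, as reassaying them would only retest the same mice.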